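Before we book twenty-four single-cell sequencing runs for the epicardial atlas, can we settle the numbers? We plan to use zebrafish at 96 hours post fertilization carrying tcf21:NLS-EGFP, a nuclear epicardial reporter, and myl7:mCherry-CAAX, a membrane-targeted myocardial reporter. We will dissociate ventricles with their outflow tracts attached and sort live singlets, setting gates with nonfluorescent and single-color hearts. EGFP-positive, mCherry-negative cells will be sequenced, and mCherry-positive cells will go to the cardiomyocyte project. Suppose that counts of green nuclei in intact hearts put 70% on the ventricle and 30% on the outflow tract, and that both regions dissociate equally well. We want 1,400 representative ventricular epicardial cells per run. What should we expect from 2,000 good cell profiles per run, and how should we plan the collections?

Seventy percent of 2,000 is 1,400, but that holds only if ventricular and outflow tract cells pass through every step equally. Dissociation is stated to be equal, so I can drop that concern. Incomplete reporter labeling should not shift the ratio much either, because the counts and the sort use the same green nuclei.

That leaves the red gate, which assumes that mCherry marks only cells that made it. Here it is anchored in myocardial membranes, and ventricular epicardium lies directly against myocardium. Pulling them apart could leave red membrane scraps on epicardial cells. From zebrafish anatomy, I know that the outflow tract at this stage is largely the smooth muscle bulbus, so its covering cells have much less contact with red membrane. The gate could therefore selectively discard the cells I want.

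Would singlet gating prevent this? It removes most whole-cell doublets, but a cell carrying a scrap still looks single. Would the single-color hearts reveal it? Green-only hearts have no red membrane to transfer, and in red-only hearts a coated epicardial cell would pass for a dim cardiomyocyte. Neither control settles it.

If half the ventricular cells were excluded, the remainder would be 35 parts ventricular to 30 parts outflow tract, or about 1,080 of 2,000 profiles. Losing three quarters would leave about 740. Those figures are illustrations, and I am fairly confident of the direction but not the size. Collecting more would not restore representativeness, because the missing cells may be those most tightly attached to muscle.

Before booking, I would run one pilot sort of double-labeled hearts and image the double-positive singlets, looking for a single green nucleus with red surface patches. If that is what they are, I would collect all live EGFP-positive singlets regardless of red signal and send only EGFP-negative red cells to the cardiomyocyte project. I expect fewer than 1,400 ventricular cells with the gate as written, so I would size the twenty-four collections from the pilot's yield with the wider gate.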